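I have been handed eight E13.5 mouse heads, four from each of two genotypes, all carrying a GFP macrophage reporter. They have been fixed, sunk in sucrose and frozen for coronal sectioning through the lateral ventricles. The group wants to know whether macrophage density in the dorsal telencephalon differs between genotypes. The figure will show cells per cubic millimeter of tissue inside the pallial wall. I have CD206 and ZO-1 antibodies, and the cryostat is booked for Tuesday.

Before cutting, I should ask whether these cells will stay where they were in life. Cryosections mislead when the count concerns macrophages sitting on the ventricular surface. Those have no tissue around them, so they come loose during processing and collect on the glass. For that question I would need unfrozen brains, cut into thick vibratome slices and covered again with agarose before staining.

This figure, though, only includes cells inside the wall. They are held on all sides by neuroepithelium, so the frozen blocks will do, and I will proceed as usual.

1. I will have someone code the blocks so that I cannot tell the genotypes apart.
2. I will cut serial coronal sections at 20 µm onto adhesive slides, sampling at regular intervals over the same rostrocaudal range in each embryo.
3. After drying, rinsing and blocking, I will stain overnight at 4°C for GFP, CD206 and ZO-1, with both genotypes in every batch. Washes, secondary antibodies, DAPI and mounting follow the next day.
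4. I will take confocal stacks with fixed settings and check that labeling is even through the section.
5. I will outline the wall from the ZO-1 line to just beneath the meninges. Cells in the lumen, on its surface or in the meninges fall outside that outline.
6. I will count GFP-positive cells by their nuclei, excluding nuclei that touch the top plane of the counted volume so that cut cells do not inflate the total.
7. For each embryo, I will divide the summed count by the summed volume, which is outlined area times counted depth. The comparison then has four values per genotype.

The legend will say that these are densities within the wall. Tuesday's booking stands.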